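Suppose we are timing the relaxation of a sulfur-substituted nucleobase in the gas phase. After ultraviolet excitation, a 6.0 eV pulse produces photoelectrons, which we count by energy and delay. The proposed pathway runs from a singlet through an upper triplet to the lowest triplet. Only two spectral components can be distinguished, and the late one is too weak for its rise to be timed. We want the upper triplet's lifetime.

Let the intermediate fill at rate a and empty at rate b. Its fractional population is

N(t) = a[exp(−at) − exp(−bt)]/(b − a).

When b greatly exceeds a, N stays small, which invites us to read absence as speed. Yet the counts measure N multiplied by an ionization probability.

That probability depends on the hole, which normally survives removal of the excited electron. Let B be the gap from the intermediate to the ground cation, and let Δ be the additional energy of the cation with the matching hole, both at the intermediate's geometry. The favored channel releases an electron with

K ≈ 6.0 eV − B − Δ.

For illustration, B = 5 eV and Δ = 2 eV close this channel even though the probe exceeds the ionization threshold. Missing counts then place no useful limit on b.

Hence, calculate the configuration and K for every state, above all for triplets without a low-lying singlet equivalent. Where K is near or below zero, probe high binding energies with extreme-ultraviolet light, or look for accumulation by transient absorption at the same pump wavelength. The estimate only flags a risk, and solution rates need gas-phase corroboration.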